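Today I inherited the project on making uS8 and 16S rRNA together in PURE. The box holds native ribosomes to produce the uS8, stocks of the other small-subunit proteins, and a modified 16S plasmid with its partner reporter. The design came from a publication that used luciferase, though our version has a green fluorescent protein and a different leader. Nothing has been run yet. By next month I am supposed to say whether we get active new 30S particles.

A Shine–Dalgarno (SD) sequence that native ribosomes ignore in one lab may give about a tenth of normal expression in another. The evidence is mixed and unexplained, so I cannot assume ours is silent, and feeble new subunits could disappear beneath that much leak.

My first plate will therefore cross two reporters, ours and a normal one, with native or engineered subunits, plus blanks lacking 16S. I want low leak, meaning native signal on ours divided by native signal on the normal reporter. I also want high discrimination, meaning engineered divided by native signal on ours.

If ours passes, it stays. If it fails, I can complement the standard strong SD and the anti-SD together, keeping them antiparallel and the start-codon spacing unchanged. That might reach background, roughly 2%, but it needs purified bS1 and the same test. I don't mind new subunits reading other genes, as long as native ones skip the reporter.

For the real run, I will keep native 30S at 0.03 µM, give uS8 a two-hour head start, and require background signal when the 16S plasmid is omitted.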